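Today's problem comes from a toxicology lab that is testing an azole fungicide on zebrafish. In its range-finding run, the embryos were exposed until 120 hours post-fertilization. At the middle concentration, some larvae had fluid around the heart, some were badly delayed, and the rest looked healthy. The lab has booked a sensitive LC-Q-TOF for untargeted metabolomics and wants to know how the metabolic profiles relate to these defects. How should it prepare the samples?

Put one larva in each tube, and write down what it looked like.

Many of you would have put in thirty, because the animals are tiny. But on a sensitive instrument, one larva of this age can give as many quality-filtered features as ten. Now consider what mixing costs you. A swollen larva can be metabolically distinct, while its healthy-looking sibling resembles a control. Grind them together and you have averaged away the relationship you came to measure.

So expose embryos in separate wells, with vehicle controls from the same clutch. Score and freeze the survivors individually, and analyze 8–12 per condition, both normal and abnormal. Freeze-dry each, bead-mill it in 500 µL of 80% isopropanol, and centrifuge. Pool only spare controls, diluted to one larva equivalent, for quality control.

Results differ between laboratories, so first run tubes of one, two and ten larvae yourselves. Count features after removing blank signals and unreliable peaks. Combine animals only if singles clearly lose coverage or metabolites you need.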